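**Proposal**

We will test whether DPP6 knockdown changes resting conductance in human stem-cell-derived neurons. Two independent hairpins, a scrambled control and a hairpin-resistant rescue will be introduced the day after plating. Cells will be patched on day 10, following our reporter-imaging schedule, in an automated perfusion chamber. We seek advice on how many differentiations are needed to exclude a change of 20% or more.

**Review**

Off-target effects are the usual worry, but two hairpins and a rescue address them adequately.

My concern is that an unfamiliar system will be scored once, on a timetable made for something else. Slow responders then get counted as nonresponders. Methane-producing cultures illustrate this: for reasons unknown, they can digest carbon-13-labelled hexadecane weeks later than the ordinary compound, and look unproductive at the standard harvest.

Day 10 may be such a harvest. More differentiations would only tighten the interval around a premature estimate, and could falsely exclude a role for DPP6.

In mouse cerebellar granule neurons, limited evidence indicates that electrical properties are still shifting at days 8–10, and that the knockdown effect is much larger at days 14–18. Age-matched controls do not repair this. Human neurons may need considerably longer. Pilot control and knockdown cultures around days 10, 14 and 18, then weekly, until controls fire repetitively and resting properties plateau. Fix the recording window there, and calculate replication from the variance at that age.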